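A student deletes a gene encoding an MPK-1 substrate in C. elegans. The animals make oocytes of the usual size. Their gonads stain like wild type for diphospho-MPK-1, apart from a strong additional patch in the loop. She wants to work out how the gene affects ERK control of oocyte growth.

1. Has she demonstrated increased output?

She has not. Deleting rskn-1 creates a similar patch but acts like reduced signaling. Ras-driven small oocytes are tied to premature activation in early pachytene.

2. What would reveal the direction?

She should measure oocytes after crossing to activated let-60 and weak mpk-1. Suppression of the first and enhancement of the second, as with rskn-1, indicate that the gene promotes output.

3. Could resemblance to lip-1 mutants settle it?

No, their germline signaling is itself contested. She would need to test their regional staining and output too.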